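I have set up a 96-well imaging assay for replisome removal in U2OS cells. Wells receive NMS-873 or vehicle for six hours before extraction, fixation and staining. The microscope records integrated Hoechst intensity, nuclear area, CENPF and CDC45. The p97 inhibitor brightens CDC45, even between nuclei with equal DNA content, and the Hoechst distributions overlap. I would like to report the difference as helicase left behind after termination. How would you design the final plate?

Each fixed image records where a nucleus stood at harvest, with no indication of how long it had been there. Since p97 inhibition seems to halt all phases together, overlapping Hoechst distributions can come from wells that have scarcely advanced. Matching DNA content cannot separate CDC45 at stalled forks from CDC45 left after termination.

Devote part of the plate to measuring movement. Pulse with 10 µM EdU for 20 minutes, wash, and only then dose. Fix wells at zero, three and six hours, plus a time when pilot controls have completed S phase. Detect EdU, DNA and phospho-histone H3.

Score undivided EdU-positive nuclei as (mean integrated Hoechst − G1 peak)/(G2 peak − G1 peak). Verify that vehicle scores rise from roughly 0.5 towards 1, then compare the treated rise. Count mitoses, and reserve other wells for an endpoint EdU pulse. Inspect your G2 gate too, since this treatment dims CENPF and yields smaller G2 nuclei.

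Excess G2 CDC45 supports your interpretation if movement and synthesis are preserved. Otherwise, report a possibly mixed signal and seek confirmation through UBXN7 or LRR1 knockdown.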